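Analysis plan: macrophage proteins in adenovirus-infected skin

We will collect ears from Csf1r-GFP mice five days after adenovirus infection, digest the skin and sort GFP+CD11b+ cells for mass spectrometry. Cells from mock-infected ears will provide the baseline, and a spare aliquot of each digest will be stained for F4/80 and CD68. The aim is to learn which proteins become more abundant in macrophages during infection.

Add Ly6G (clone 1A8) and Ly6C to the sort panel, and collect Ly6G+ cells in their own tube. On day 5 of adenovirus ear infection, Ly6C+Ly6G+ cells fall inside the Csf1r-GFP+CD11b+ gate. A protein that seems induced in a pooled lysate could therefore simply belong to a second population.

Gate live CD11b+ singlets negative for CD19, CD90 and NK1.1. Divide them by Ly6C and Ly6G, and only then consider GFP. For each mouse, record the Ly6G+ percentage of live GFP+CD11b+ cells.

F4/80 and CD68 cannot replace this division. With one vaccinia strain at least, day 5 Ly6G+ cells in the ear stain for both. To learn whether that extends to adenovirus, carry Ly6G, Ly6C and a fixable viability dye into the spare aliquot, and set its F4/80 and CD68 gates with fluorescence-minus-one and isotype controls.

The primary comparison will use GFP+Ly6G- cells from infected and mock-infected ears. We will report the Ly6C+Ly6G+ proteome separately, under that marker name.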